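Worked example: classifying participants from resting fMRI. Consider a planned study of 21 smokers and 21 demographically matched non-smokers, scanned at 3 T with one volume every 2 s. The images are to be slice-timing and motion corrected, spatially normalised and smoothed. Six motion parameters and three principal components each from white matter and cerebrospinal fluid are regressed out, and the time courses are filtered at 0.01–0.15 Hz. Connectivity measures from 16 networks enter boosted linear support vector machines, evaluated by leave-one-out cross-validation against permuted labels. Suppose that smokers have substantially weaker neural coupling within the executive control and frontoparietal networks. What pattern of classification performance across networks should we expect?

Let's follow the weaker coupling from neurons to the accuracy score. It first becomes a blood oxygenation signal, which loses fast activity but keeps the slow shared fluctuations, mostly below 0.1 Hz. Sampling every 2 s captures these. Alignment and smoothing blur some signal into neighbouring regions, and nuisance regression removes whatever resembles motion, white matter or cerebrospinal fluid. We lose a little, but most cortical signal survives and passes our filter, emerging as lower within-network correlations in smokers.

What else travels with it? We might worry that breathing and heartbeat differ in smokers and drive the classification. Our Nyquist limit is 0.25 Hz, so breathing at roughly 0.2–0.33 Hz lands mostly above the 0.15 Hz cutoff, even after aliasing. Heartbeat can alias into our band, and slow changes in breathing depth already lie there, but a conventional 0.1 Hz cutoff would admit these too. The six tissue components target much of this noise. To change our answer, the remainder would have to differ consistently between groups and rival a substantial neural effect. That is unlikely, although it could lift some other networks slightly.

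Finally, the correlations become 42 held-out predictions, each worth about 2.4 percentage points. Chance accuracy has a standard deviation of roughly eight points, somewhat more with cross-validation, so one of 16 networks could reach the mid-60s by luck. Permuting labels through the whole pipeline, and comparing against the best network in each permutation, accounts for that.

We should therefore expect the executive control and frontoparietal networks to classify best and beat their permuted baselines, at perhaps 70–80% as a rough estimate. Within-network connectivity measures should carry most of the information. Unaffected networks should sit near 50%, with modest gains in those sharing regions or signal with the affected ones, and the exact order of the top networks will be unstable.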